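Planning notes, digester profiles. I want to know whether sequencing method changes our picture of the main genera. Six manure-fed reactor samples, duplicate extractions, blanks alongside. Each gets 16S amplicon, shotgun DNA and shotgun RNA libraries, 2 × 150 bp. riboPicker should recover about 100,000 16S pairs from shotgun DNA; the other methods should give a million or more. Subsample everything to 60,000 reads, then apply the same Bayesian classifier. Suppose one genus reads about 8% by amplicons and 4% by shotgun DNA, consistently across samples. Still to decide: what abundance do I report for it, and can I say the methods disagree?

Is 60,000 reads enough to see the main genera? A genus at 4% gives about 2,400 reads and one at 8% about 4,800, so sampling error is roughly 0.1 percentage point on each. Even a genus at 0.1% gives about 60 reads. Subsampling will lose only very rare taxa, and it cannot create a four-point gap that recurs in six samples.

The duplicate extractions will show technical scatter, and the blanks will show any background. Depth and classifier are matched, and both DNA methods count 16S genes, so both share the copy number weighting. Primer or PCR bias is a plausible cause of the gap, as is a difference in how well random 16S fragments classify, but this comparison does not identify which value is nearer the truth. Averaging to 6% would hide the finding.

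I will report both values as shares of 16S reads, about 8% by amplicons and 4% by shotgun DNA, with the paired differences across samples. Yes, the methods disagree for this genus, by about twofold.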